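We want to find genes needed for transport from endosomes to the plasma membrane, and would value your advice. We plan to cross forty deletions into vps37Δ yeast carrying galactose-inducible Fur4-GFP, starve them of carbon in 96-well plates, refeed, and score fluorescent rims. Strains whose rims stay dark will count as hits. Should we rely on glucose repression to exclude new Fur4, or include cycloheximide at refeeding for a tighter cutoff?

You are looking for failures of a process, so anything added to every well must leave that process working. An inhibitor brought in just to remove background can suppress the signal too, and then no mutation has anything left to take away.

Here the signal is the returning rim, and cycloheximide removes it. At 0.1 mg/ml, it leaves internalized Fur4 inside vps37Δ cells that would otherwise restore it to the surface within an hour. The reason is unknown. Your parent strain would look like a hit, and real hits would be indistinguishable from it.

Rely on repression alone. Induce for about 90 minutes in galactose, chase for 20 minutes in glucose, and starve for about an hour, checking that the rims have gone. Restore glucose without the drug and score at intervals up to 60 minutes. On every plate, use the vps37Δ parent as the positive control, since wild type sends Fur4 to the vacuole. Reserve cycloheximide for a few extra parent wells, where it will show you what failed recycling looks like.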